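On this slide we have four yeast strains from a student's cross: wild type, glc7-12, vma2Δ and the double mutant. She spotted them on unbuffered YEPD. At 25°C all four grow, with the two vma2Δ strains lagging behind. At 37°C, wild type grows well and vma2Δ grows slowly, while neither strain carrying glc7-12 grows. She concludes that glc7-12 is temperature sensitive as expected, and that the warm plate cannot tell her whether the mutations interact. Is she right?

A restrictive temperature is restrictive on a particular medium, so we always read the plate recipe along with the result. People who work on V-ATPase mutants usually buffer their YEPD to pH 5, because those mutants grow best there. On that medium, glc7-12 and rsp5-1 single mutants grow at 37°C, and very poor growth appears when a vma deletion is added. The evidence is qualitative and limited to those two alleles, but you can check it by spotting buffered and unbuffered plates side by side.

Now, what did our student use? She used unbuffered YEPD. The usual temperature sensitivity should hold, and it does. She is right, and we can finish the analysis in the ordinary way.

First, look at the controls. Wild type grows at 37°C, so the plate supports growth. The glc7-12 strain grows at 25°C, so the cells were alive. Together, these tell us that 37°C is restrictive here.

Second, make the routine checks for any such cross. Keep all four genotypes on the same plate, use independent spores isolated at 25°C, and confirm the vma2Δ strains by their poor growth at pH 7.5.

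Third, calculate what the double mutant should do without an interaction. Take each single mutant's fitness relative to wild type and multiply the two. At 37°C, one factor is about zero, so the product is about zero. An empty spot is just what we predict, and any extra defect would be invisible. At 25°C both single mutants grow, so she can make a meaningful comparison there.

Finally, keep the claim to growth. If she wants to know what the phosphatase does to a particular protein, she needs a separate assay, with control strains shifted in parallel. For these plates, she can write down her conclusion as it stands.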